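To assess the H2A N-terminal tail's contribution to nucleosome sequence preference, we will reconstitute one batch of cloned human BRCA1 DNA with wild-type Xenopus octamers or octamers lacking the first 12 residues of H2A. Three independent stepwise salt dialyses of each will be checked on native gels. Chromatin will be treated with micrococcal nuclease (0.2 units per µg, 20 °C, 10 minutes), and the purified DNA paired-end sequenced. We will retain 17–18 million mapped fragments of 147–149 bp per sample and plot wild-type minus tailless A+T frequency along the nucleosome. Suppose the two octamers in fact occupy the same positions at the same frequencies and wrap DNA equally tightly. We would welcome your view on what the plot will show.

Let's start with what micrococcal nuclease mapping relies on: an octamer that protects about 147 bp while the enzyme removes the more exposed DNA around it. The method grew up on chromatin with intact histones, so we should ask whether our truncated octamer still qualifies. It retains the histone folds and the H3 and H2A C-terminal regions near the DNA ends, and we have stipulated equally tight wrapping. It should give the same core footprint.

Next we have the enzyme's preference for A+T. This will mark the fragment ends and influence which nucleosomes survive into our 147–149 bp window, so each individual profile will be biased. But we are subtracting profiles from the same DNA, with the same occupancy and digestion conditions. The shared bias cancels, and we would need different digestion of the two particles to leave a signal.

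Could the missing tail provide that by uncovering DNA locally? It contacts DNA roughly 40–50 bp from the dyad, so extra cutting there could remove some A+T-rich fragments. However, that DNA remains wrapped, and we would need substantial, sequence-selective double-strand cleavage inside the core. Losing a short, flexible tail is unlikely to cause that under mild digestion. Similar fragment-length distributions before filtering would confirm comparable digestion.

We should therefore see an essentially flat line around zero, with small fluctuations comparable to those between reconstitutions, perhaps largest at the cut ends. The roughly 10 bp periodicity and nuclease end signatures will appear in both individual profiles and subtract away.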